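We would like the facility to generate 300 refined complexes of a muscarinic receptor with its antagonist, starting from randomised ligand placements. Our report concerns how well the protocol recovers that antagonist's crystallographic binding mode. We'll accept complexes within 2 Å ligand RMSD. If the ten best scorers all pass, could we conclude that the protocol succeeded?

A fixed cutoff can mislead when real successes lack the property it measures. Tiny but genuine proton currents, for example, can miss the expected reversal voltage because electrical leak distorts it. Something comparable affects the choice of screening models: a flipped ligand can leave the best pocket, so there one benchmarks representatives of all interaction-fingerprint clusters, singletons included.

That problem needs a gap between the criterion and the goal. Your goal is recovering the crystal pose, which RMSD measures directly. A flipped ligand is a true failure, however well its pocket might screen.

Keep the 2 Å rule. If all ten pass, report that the protocol recovers this antagonist's pose and ranks it highly.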